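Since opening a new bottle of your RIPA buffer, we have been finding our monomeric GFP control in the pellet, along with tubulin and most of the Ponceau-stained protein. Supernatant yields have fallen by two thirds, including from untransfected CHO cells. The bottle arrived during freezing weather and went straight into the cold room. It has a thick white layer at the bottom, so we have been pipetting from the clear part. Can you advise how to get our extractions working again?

The white layer is almost certainly detergent (SDS and probably deoxycholate) that precipitated in the cold, leaving the clear portion too weak to lyse your cells properly.

1. Warm the whole bottle to 30 to 37 °C, swirling until completely clear.
2. If you have already used much of it, replace it, because the remainder will be too concentrated in detergent. Also replace it if it will not clear.
3. Chill a working aliquot just before use and add fresh protease inhibitors.
4. Use about 100 µl per million cells, leave on ice for 20 minutes, and spin at 14,000 g for 10 minutes.

GFP and most tubulin should return to the supernatant. Repeat the affected extractions for quantitative work, and check for precipitate before each use.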